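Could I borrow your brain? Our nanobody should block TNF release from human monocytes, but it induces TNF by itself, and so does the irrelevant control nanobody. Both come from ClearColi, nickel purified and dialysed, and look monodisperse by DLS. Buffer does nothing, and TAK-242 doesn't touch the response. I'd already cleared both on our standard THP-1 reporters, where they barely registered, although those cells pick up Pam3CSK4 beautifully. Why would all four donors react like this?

My best bet is co-purified bacterial lipoprotein acting on TLR2. ClearColi still makes it, and the TAK-242 result argues against LPS. Standard THP-1 reporters can detect Pam3CSK4 well yet barely register these contaminants, probably because they have little CD14 to amplify the response. Your donors' monocytes have plenty.

Bacterial RNA acting on TLR8 comes second. Primary monocytes respond strongly to it, whereas standard THP-1 reporters often respond poorly. Nanobodies, especially basic ones, can carry RNA through nickel and dialysis while looking fine by DLS.

1. Pretreat monocytes for an hour with anti-TLR2 at 10 µg/ml or, separately, the TLR8 inhibitor CU-CPT9a at 1 to 5 µM. Include Pam3CSK4, TL8-506, vehicle and isotype controls.
2. Check A260/A280. Pure protein is around 0.55 to 0.6, and above 0.7 suggests nucleic acid. RiboGreen will catch smaller amounts.
3. Compare Benzonase-digested and mock-treated nanobody, with an enzyme-only control. Lost activity implicates nucleic acid, although bound RNA can resist digestion.

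Meanwhile, mix a little of each nanobody at 1 mg/ml with washed polymyxin B resin, 200 µl per mg, for eight hours at room temperature. This can strongly reduce the activity, perhaps because lipoproteins follow ClearColi's LPS precursor, lipid IVA, onto the resin. Removal may be incomplete, so compare treated and untreated protein at matched concentrations on monocytes or THP-1 reporters with added TLR4, MD2 and CD14.

If TLR2 activity remains, use two or three rounds of 1% Triton X-114 phase separation, then remove the detergent.

If it is RNA, lyse with Benzonase at 25 to 50 U/ml and 2 mM magnesium, wash the nickel resin with 20 column volumes containing 1 M NaCl, then polish by cation exchange. Digest before raising the salt, which inhibits the enzyme.

If activity persists, express both in HEK cells. Resume blocking experiments once the control is silent on primary monocytes at your highest dose.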